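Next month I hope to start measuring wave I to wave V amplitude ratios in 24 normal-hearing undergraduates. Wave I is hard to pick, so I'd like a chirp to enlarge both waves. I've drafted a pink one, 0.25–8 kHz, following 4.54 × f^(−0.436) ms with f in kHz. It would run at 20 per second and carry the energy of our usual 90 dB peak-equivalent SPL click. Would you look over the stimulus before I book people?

I'd make one change, which is to flatten the spectrum to white. Your pink chirp will do little or nothing for wave I, and it will help wave V far less than a white one.

Putting energy where the delays are longest sounds efficient, but the region below 0.5 kHz gains around 40% over a matched click with either spectrum. Meanwhile, pink gives away as much as a third of the basal response, which white preserves. My bet is that those loud lows are driving the base as well, and the sweep separates that drive from the highs so the two add poorly. I wouldn't rule out adaptation or suppression, though.

Leave the frequency range, delay curve, rate and energy as drafted. In each student, also record a white click of the same energy, since retiming click data won't tell you what a chirp really evokes. Expect white to enlarge wave V more than the wave-I trough, so keep chirp ratios and click ratios separate. Book your participants with the white chirp and its matching click.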